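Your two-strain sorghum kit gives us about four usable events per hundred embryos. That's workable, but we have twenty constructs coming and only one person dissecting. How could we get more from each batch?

I'd start by finding where you lose events, then tune the strain ratio, since that needs no extra dissection. Four usable events per hundred is respectable, though around ten is possible with a favorable genotype and construct.

On your next batches, split embryos from each panicle between the current ratio and one with two to three times as much helper, at the same total OD. Count embryos with resistant growth, rooted plants and usable events. If few respond, more helper may pay off. If response stays low despite good delivery, confirm that the helper drives Wus2 from a strong promoter such as PLTP, since it must stimulate neighboring cells. If more than about half your transgenic plants are discarded for carrying morphogenes, use less helper. If shoots are lost to browning, subculture every 7 to 10 days and add 1% PVPP. Judge by usable events over at least three runs.

Donor quality often matters as much. Sow weekly, tag panicles at flowering, and take only 1.5 to 2 mm embryos from healthy plants. If delivery is patchy, test three minutes at 43°C before infection. Keep two or three shoots per embryo until genotyping, as a sibling may be clean, but count them as one event unless adaptor-ligation PCR shows different T-DNA junctions.

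Finally, protect your dissector's time by having someone else handle sterilization, media and transfers. Five events per construct means about 2,500 embryos at today's rate, or nine weeks at 300 a week. Run 100 per construct and repeat only those that fall short. For knockouts, two or three independent alleles usually suffice.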